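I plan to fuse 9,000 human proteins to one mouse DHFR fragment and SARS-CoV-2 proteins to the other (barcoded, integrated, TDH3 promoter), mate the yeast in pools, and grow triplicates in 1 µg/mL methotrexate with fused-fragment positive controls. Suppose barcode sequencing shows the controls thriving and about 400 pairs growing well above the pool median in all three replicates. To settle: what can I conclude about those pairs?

The 400 pairs are candidates that reproducibly grow in methotrexate, but I cannot yet call them specific interactions. Some probably reflect one fusion that gives signal with almost any partner.

Growth requires only that enough DHFR fragments meet and fold. TDH3 drives very strong expression, so stable, abundant fusions, especially those crowded into the same membrane or compartment, can complement without binding each other specifically. A protein that sticks to the opposite DHFR fragment will do the same. These are properties of the constructs, so they will recur in all three replicates. The fused-fragment controls show that active DHFR rescues growth, but say nothing about this background.

Could it account for much of the list? With roughly 30 viral proteins, just 14 human fusions that grow with every partner would produce over 400 hits. All would beat the pool median, which mostly represents pairs with little complementation.

I can check the existing counts by comparing each pair with the other pairs sharing its human protein, and with those sharing its viral protein. I should also cross the candidates to fragment-only strains and to unrelated fusions in the same compartment. Pairs that exceed both partners' backgrounds, and do so again in freshly made diploids, support specific proximity when overexpressed in yeast. Claiming that they associate in human cells would take an independent assay there, such as co-immunoprecipitation.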